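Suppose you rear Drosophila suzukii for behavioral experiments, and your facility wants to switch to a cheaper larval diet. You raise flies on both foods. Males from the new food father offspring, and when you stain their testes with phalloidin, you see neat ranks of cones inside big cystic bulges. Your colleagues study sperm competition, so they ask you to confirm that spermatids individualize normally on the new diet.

Before you say yes, ask what a failed cyst would look like in those tests. It could look perfectly good. Cones can move down a cyst together and leave its spermatids sharing cytoplasm, while the cyst next door supplies the sperm. A male can lose about half his cysts that way and still pass. Our knowledge here is thin and comes from mutants, so whether a diet does this is something you have to look for.

You look with the transmission electron microscope. Take several males from each food, two to four days old, and cut cross-sections of their testes. Confirm in the old-diet controls that this species has mature cysts by then.

Stage before you score, because every young cyst shares cytoplasm. You want central cysts whose mitochondrial derivatives have differentiated, with the major one dark. That darkening starts a little early, so let the controls tell you how many unfinished cysts you are admitting.

Now comes the part that matters most. Keep two columns. In the first, record enclosure: does every axoneme, with its derivatives, have a membrane to itself? Several in one pool of cytoplasm means failure. In the second, record clearance, because a wrapped spermatid may still trail great fingers of cytoplasm. Active effector caspase lingering behind the bulge backs up that second finding, as long as those testes stain at all.

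Count each cyst once, and work out both defective fractions for every male. How many cysts do you need? With no failures among n, your 95% upper limit is roughly three over n. Thirty gets you down to ten percent, and even that assumes independence.

Check mitochondrial differentiation and axonemal tubulin polyglycylation too, since the trouble may have begun earlier. Then tell your colleagues "normal" only if both columns match controls within a margin you agreed on beforehand. Without sections, you can tell them that the males breed and their cones appear to move normally.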